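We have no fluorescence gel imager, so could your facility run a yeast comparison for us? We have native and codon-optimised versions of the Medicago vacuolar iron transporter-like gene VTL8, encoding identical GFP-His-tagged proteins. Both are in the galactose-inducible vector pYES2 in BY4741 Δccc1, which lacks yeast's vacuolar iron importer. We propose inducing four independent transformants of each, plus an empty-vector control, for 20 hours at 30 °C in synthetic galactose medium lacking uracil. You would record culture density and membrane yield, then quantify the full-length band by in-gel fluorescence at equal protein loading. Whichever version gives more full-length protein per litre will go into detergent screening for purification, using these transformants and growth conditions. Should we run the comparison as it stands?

The gel will register folded GFP attached to a protein of the expected size, so the first question is whether that tracks the material you want. Vacuolar degradation can leave free GFP that inflates whole-cell fluorescence, but it runs well below the fusion and will not count towards your band. The empty vector will identify any fluorescent yeast proteins. Full-length protein could go unseen if its GFP were unfolded, which is mainly a matter of how we heat the samples. Since both genes encode the same protein, their bands should otherwise be directly comparable.

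Equal loading alone could favour a construct that expresses strongly but grows poorly. Your yield measurements resolve that, because band signal per microgram multiplied by total membrane protein per litre gives the quantity you are choosing on. Four transformants each will show whether a difference exceeds variation between clones.

The Δccc1 background is sensitive to high iron, but you are not adding an iron challenge. An active transporter could still affect growth by drawing iron from the cytosol, and either version might impose a burden or peak before 20 hours. Those possibilities would matter if you were making a general claim about codon optimisation or moving to another strain. Here you will produce protein with the same transformants and conditions, so any such cost properly belongs in the result.

Finally, fluorescent GFP does not prove that VTL8 itself is correctly folded, and codon choice can influence folding. However, you are only choosing starting material, and the detergent screen is where you will begin to learn whether it extracts as well-behaved protein. If the yields are indistinguishable, either version is a reasonable choice.

Yes, run the comparison as it stands. We would keep the gel samples unboiled to preserve fluorescence, and you can take the version giving more full-length protein per litre into detergent screening.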